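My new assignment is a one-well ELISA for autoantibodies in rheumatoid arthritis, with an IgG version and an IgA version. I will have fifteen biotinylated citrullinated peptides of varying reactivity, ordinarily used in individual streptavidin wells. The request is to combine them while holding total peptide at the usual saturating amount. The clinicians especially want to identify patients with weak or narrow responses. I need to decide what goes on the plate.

The total stays fixed, which leaves each of fifteen peptides with a fifteenth of its usual amount. In wells like that, a serum tends to give less signal than on its best peptide alone, and some positives are lost. The cause may be plain dilution, or it may be that antibodies less often get both arms bound. The patients the clinicians care about have the least margin.

I will start from the most reactive peptides, in an equimolar mix totaling 25 pmol per well. Other groups' results with pooling point both ways, so I need my own comparison. That means about 15 positive sera, including weak ones and single-peptide reactors, plus negatives, on both the mix and the individual peptides with identical detection. I will set separate cutoffs at matched specificity and count the patients lost. A moderate peptide must win more patients than it costs.

Success with IgG would not establish success with IgA, so I will check each. Whichever version keeps the needed patients and holds up on independent sera moves to one well. Any version that fails stays in individual wells while I try a smaller mix.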